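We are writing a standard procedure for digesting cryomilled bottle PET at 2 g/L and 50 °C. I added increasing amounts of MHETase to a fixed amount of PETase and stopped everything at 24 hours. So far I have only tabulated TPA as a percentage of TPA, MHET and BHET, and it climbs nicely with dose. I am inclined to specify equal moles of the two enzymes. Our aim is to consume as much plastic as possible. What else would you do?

That percentage describes purity, which can rise while less plastic is consumed. Go back to your chromatograms, total the moles of all three products, and multiply by 192.2 g/mol. Dividing by the PET you weighed in gives conversion.

You may find that it drops with every addition of MHETase. The free enzyme can get in PETase's way from the first hours, but it earns its place only later, when MHET would otherwise be inhibiting the reaction. By about two days, a moderate dose may come out ahead.

Your procedure therefore has to specify dose and duration together. Run PETase alone beside MHETase-to-PETase molar ratios of 1:6, 1:3, 1:2 and 1:1, withdrawing samples every half day for at least two days. Express each conversion relative to PETase alone at that time, and note when, if ever, it passes one. Write in whichever dose leads at your stopping time, even if that is zero.

Other groups have had varying outcomes, so reproduce the ranking in a second series before signing off.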